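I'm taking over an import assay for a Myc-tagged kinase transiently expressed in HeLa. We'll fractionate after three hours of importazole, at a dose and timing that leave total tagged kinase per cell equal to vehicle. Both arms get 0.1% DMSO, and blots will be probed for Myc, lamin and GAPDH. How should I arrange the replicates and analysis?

People will ask about the solvent, but it's matched between arms.

I do notice that the drugged cells produce my readout. If a treatment changes how much marker exists, that can be mistaken for a change in its behaviour. Importazole can deplete transiently expressed proteins within three hours, dimming both fractions and exaggerating an import defect. This varies between labs, so an unfamiliar construct needs whole-lysate checks and a same-tag, non-nuclear control.

But that error requires the total to move, and under our conditions it doesn't. Whatever the nucleus loses must be elsewhere in the cell.

The ordinary design will do. I'll run three independent transfections on separate days, each split between drug and vehicle. I'll confirm fraction purity, divide nuclear Myc by lamin and cytosolic Myc by GAPDH, and compare arms within each day. A reproducible nuclear drop can then be read as redistribution, supporting dependence on importin β1.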